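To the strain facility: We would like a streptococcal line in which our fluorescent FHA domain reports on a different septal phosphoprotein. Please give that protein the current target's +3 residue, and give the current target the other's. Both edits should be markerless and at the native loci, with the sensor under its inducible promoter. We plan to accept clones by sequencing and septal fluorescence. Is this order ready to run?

Thanks for the request. The edits are easy, but the design asks one position to control a choice between entire proteins. Rules learned from short fragments leave out other touching surfaces and the amount of each competitor on offer, and either can outweigh the rule.

Your present target would keep both of those possible advantages. It will probably go on recruiting the sensor, so a clone could pass both acceptance tests while reporting on the old protein.

We suggest revising the order, because neither +3 nor the surrounding motif is enough to promise FHA retargeting. Add a threonine-to-alanine version of each edited protein to identify the source of the signal, and confirm that both edited proteins are phosphorylated.

Please also model the domain with each full-length phosphoprotein. For contacts unique to the present target, we'll build substrate, sensor and combined mutants, to be checked for phosphorylation, sensor abundance and aggregation. Finally, send a few FHA domains with different preferences. If they converge on one substrate, suspect that its site dominates through abundance or accessibility.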